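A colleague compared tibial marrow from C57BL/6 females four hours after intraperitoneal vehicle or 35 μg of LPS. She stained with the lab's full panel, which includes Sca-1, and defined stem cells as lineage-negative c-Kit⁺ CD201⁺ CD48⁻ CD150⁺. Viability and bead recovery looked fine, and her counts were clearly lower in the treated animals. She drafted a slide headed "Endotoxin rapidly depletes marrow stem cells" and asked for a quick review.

Her definition requires CD201 at a time when LPS has strongly suppressed it on stem cells. Cells that merely dimmed were therefore scored as missing. She should reanalyze every file as Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺, recalculate cells per tibia, and only then split that total by CD201. The total is expected to be unchanged this early, though evidence is sparse and her files should confirm it. If it holds while CD201⁻ cells rise and CD201⁺ cells fall, the slide should describe marker downregulation and drop the claim of depletion.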